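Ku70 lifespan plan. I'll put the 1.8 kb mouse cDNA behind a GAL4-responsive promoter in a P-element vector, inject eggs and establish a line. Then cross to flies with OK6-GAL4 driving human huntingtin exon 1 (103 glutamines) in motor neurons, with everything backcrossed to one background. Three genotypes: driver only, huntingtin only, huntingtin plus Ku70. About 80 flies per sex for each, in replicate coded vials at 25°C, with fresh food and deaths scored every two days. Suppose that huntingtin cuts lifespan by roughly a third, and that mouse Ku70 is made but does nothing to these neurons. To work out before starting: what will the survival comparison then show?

An inert Ku70 should leave the two huntingtin curves together. With only one transgenic line, though, could the insertion itself alter survival? The tested flies will carry it in one copy, so a disrupted gene will usually be covered by its intact partner, and backcrossing removes most unrelated variation. To mimic rescue, it would have to hit a dosage-sensitive gene, or activate a neighbour, that substantially offsets huntingtin toxicity. That is uncommon, and nothing here suggests it.

The straightforward expectation holds. In both sexes, huntingtin-only and huntingtin-plus-Ku70 flies should have essentially overlapping survival curves, with median lifespans about two-thirds that of driver-only flies and no rescue.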